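A hasty observer would call the least stunted plants the most resistant. Yet in Arabidopsis exposed to a wilt fungus, they can be the most heavily invaded. Developmental speed is probably responsible, as early-maturing families tend to lose less height while carrying more fungus. The general point is that a score can track a background trait as well as its intended target.

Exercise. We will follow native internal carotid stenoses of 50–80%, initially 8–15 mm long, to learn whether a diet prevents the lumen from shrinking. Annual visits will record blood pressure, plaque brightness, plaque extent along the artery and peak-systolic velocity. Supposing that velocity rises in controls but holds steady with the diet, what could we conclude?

Solution. The outcome is a proxy, and the groups could diverge in another trait that moves it. Velocity resembles plant height, lumen area resembles resistance, and lesion length resembles developmental speed. If control plaques merely lengthen, the diet could be credited with preventing a narrowing that never occurred. Unlike a family's inherited pace, length can change, so it needs measuring at every visit.

For unexplained reasons, stenoses of at least 50% and about 7 mm or longer can show faster jets with greater length at equal area. Evidence is mixed, and applying it to change within one patient is an extrapolation. Record total length each year, model velocity against length divided by area, and check the model with reference imaging. Claim a preserved lumen only if the difference remains once length is accounted for.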